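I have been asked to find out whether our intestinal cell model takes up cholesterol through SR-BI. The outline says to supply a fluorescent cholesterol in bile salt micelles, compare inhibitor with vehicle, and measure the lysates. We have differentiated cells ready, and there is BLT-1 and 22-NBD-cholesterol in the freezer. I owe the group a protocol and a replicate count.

My first question is whether the probe can report this receptor at all. In Caco-2 cells fed micelles, I would expect 10 µM BLT-1 to leave NBD at roughly 100% of vehicle, although it takes over 60% off 21-methylpyrenyl-cholesterol uptake. Replication cannot recover an effect the tracer misses, so the count comes last.

1. I will order the pyrene probe, with radiolabelled cholesterol as my fallback.

2. I will give each probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mm taurocholate, meaning millimolar levels near and above the mixed micelle threshold. Pyrene uptake should climb tenfold or more. A small rise, which I expect for NBD, suggests the carrier is being bypassed.

3. I will wash in buffer with 2 mM taurocholate, lyse in 0.5% SDS, and prepare standards in lysate. Excitation/emission will be 330/400 nm for pyrene and 470/530 nm for NBD.

4. Before using NBD as my passive control, I will also test ezetimibe and knockdown of SR-BI or NPC1L1. Its uptake can drop with 50–100 µM ezetimibe in Caco-2 cells and with SR-BI deletion in mouse macrophages, though those effects might be off-target or indirect.

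5. I will pilot BLT-1 against both probes. If only pyrene drops, that supports specific inhibition. If both drop, I need to see whether the effect survives without SR-BI. If neither drops, I will check the compound's activity and receptor expression.

6. I will calculate replicates from the responsive tracer, using roughly 16 × (standard deviation/difference)² per group for 80% power at 5% significance.

The support for these magnitudes is thin and labs do not all agree, so my own pilot has to confirm them. If I am stuck with NBD alone, I will warn the group to expect a null that cannot rule out SR-BI.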